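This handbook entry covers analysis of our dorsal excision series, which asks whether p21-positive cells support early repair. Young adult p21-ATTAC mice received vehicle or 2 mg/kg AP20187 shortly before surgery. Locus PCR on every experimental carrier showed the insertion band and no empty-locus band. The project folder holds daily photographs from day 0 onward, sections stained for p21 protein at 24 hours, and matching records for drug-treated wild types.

1. Compare drug with vehicle as usual over days 1–3, normalizing areas to day 0. This dose can fail in heterozygotes, but the missing empty-locus band shows that these mice are homozygous, so no rebreeding is needed.

2. Keep the schedule. Stored mRNA supplies p21 within about 90 minutes of injury, and the injection covered that early period.

3. Review the wild types for drug effects, and count stained dermal and epidermal cells separately. Outcomes vary across laboratories, so confirm which population was depleted before assigning it a role.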